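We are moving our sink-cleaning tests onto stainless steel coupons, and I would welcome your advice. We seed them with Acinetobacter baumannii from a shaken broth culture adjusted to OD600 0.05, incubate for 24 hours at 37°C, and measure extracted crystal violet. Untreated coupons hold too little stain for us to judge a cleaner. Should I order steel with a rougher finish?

Test your starter conditions before buying anything. On glass, this organism builds substantially more biofilm from static starters than from shaken ones, despite equal starting OD. That benefit is not established for steel, so check it. Grow at least three independent cultures without agitation and three with it, all for 24 hours at 37°C. Dilute each straight to 0.05 and seed your current coupons. Subtract the reading from stained sterile coupons, then divide the static signal by the shaken signal. If static starters give strong, consistent staining, adopt them for all treatments.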